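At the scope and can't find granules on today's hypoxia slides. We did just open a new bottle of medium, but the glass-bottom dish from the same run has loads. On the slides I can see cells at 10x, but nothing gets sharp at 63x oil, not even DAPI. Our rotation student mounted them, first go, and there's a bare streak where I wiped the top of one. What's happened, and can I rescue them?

The coverslips were most likely mounted upside down, with the cells facing out. That bare streak would be where you wiped them off, and exposed, dried cells can look passable at 10x but hopeless at 63x. The granules in the dish clear both the new medium and the hypoxia run.

Stop wiping, and look at the streak at 10x. If the nuclei stop at its edge, the cells are on the outside. If they continue underneath, you only removed dried salt or mountant. In that case, check that the coverslip faces the objective, then look for two coverslips stuck together or a thick bed of mountant, either of which can put the cells beyond the working distance and needs remounting.

They may well be rescuable, so practise on the wiped one. Peel or cut away any sealant and soak the slide in PBS in the dark until the coverslip slides freely. Allow 15 to 30 minutes, or hours for hard-set mountant, and don't pry. Rinse gently, wick the edge and mount it cells down on a clean slide with 5 to 10 µL of mountant. Let it set or seal it before using oil.

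If it won't budge, rehydrate the exposed face with PBS, add mountant and lay a fresh #1.5 coverslip on top. That is also the quickest way to get a look today. Slides that haven't been oiled or wiped have the best chance.

Drying can distort granules, so only quantify if the nuclei are crisp and the air controls look normal. Otherwise, stain spares or repeat the run. Image the dish properly now while you have the scope, and show the student how to lower the side that faced up in the well onto the drop.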